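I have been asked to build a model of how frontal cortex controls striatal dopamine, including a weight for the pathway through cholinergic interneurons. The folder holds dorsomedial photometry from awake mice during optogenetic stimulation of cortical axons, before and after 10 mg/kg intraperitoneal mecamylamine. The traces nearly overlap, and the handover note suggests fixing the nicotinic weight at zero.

I can't justify zero from these traces. This systemic dose can miss optogenetically driven release while sharply reducing sensory-driven release. Local delivery can remove over half of the same optogenetic response. I'll request recordings before and after mecamylamine infusion through an optofluid cannula at the recording site (2 µg/µL, 0.06 µL/min, 10 minutes), plus saline sessions in the same mice. Comparing post-infusion/baseline peak ratios between drug and saline will constrain the weight, though only loosely, since block may be incomplete or nonspecific. Until then, the parameter stays free.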